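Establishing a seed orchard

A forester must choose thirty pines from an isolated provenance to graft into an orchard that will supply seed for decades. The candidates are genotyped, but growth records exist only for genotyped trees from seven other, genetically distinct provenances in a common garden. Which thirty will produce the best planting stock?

The orchard's gain depends on ranking trees correctly within the untested provenance. Fit genomic BLUP to design-adjusted growth, y = μ + u + e, with relationships covering all trees, and graft those with the highest predicted u. Resist adding fixed structure corrections. A provenance factor generally erodes this ranking, and principal components occasionally ruin it, although both look harmless under random cross-validation. The pattern may not hold everywhere, so before grafting, predict each measured provenance from the others. Compare within-provenance accuracies, including the worst case, and accept only corrections that help consistently.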